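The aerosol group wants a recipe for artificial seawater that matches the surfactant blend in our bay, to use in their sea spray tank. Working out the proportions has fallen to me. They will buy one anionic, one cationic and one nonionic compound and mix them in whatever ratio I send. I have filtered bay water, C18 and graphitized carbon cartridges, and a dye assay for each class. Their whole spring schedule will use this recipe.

A ratio is only useful if I have not distorted its parts, and a single combined extract would distort them unevenly. Anionics hide cationics from their dye, while cationics exaggerate nonionics in the cobalt thiocyanate test. I might end up leaving a real ingredient out altogether.

The cartridges offer some protection, since C18 favours anionics and the carbon after it favours cationics. To preserve that, I will collect two 8 mL acetonitrile eluates, dry them in different vials and dissolve each in 4 mL of water. From each I will take 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, as either may hold some of every class. Addition happens only on paper. For each class, I sum blank-corrected concentration times volume over the two extracts and divide by the bay water volume. Those three totals give my ratio.

I should still distrust a nonionic value if its extract holds comparable cationics, and use a cationic spike in each extract to look for leftover suppression. Recovery differs by class and is poorly established, so I will process a known mixture in salt water, send its recoveries with the recipe, and warn that the cationic share is probably low.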